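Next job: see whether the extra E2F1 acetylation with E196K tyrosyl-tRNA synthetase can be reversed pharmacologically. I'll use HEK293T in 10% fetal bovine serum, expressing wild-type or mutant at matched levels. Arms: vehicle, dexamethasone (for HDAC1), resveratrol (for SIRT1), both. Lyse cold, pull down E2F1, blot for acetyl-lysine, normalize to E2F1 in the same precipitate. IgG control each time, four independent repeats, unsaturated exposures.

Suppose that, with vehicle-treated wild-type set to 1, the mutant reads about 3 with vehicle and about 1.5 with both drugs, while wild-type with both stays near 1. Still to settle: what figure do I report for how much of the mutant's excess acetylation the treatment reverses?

If your figure turned out wrong despite clean controls, I would look first at the identity of the acetyl-lysine band. A native pull-down brings along E2F1's partners, which the IgG control would miss, and the synthetase, at about 59 kDa, runs near E2F1. To distort your result, though, a partner would have to survive the washes, comigrate, carry acetyl signal comparable to E2F1's own, and vary with genotype or treatment. Nothing you describe points to that combination. One pull-down from denatured lysate would check it, but I wouldn't expect the answer to move.

Deacetylation after lysis would also escape your controls. It would need to be substantially greater in the drug-treated samples to mimic reversal, whereas uniform loss would largely cancel in the ratios. The drugs are greatly diluted by washing and lysis, and you are working cold, so this is unlikely to explain a halving of the signal. Including trichostatin A and nicotinamide in the buffer is enough of a precaution.

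Both drugs also have many targets, and resveratrol can bind the synthetase itself, so the effect need not run through HDAC1 and SIRT1. That limits what you can say about mechanism, but you asked whether the excess can be reversed pharmacologically, and a reduction by any route counts. Treated wild-type staying near 1 argues against a general suppression of acetylation, and your normalization accounts for changes in the amount of E2F1 recovered.

Report that the combination reverses about 75% of the mutant's excess acetylation. The excess over wild-type falls from 3 − 1 = 2 to 1.5 − 1 = 0.5, so the fraction removed is 1.5/2. The 50% drop from 3 to 1.5 describes total acetylation signal, which includes the normal baseline. Give the interval from your four repeats, and attribute the effect to dexamethasone plus resveratrol.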